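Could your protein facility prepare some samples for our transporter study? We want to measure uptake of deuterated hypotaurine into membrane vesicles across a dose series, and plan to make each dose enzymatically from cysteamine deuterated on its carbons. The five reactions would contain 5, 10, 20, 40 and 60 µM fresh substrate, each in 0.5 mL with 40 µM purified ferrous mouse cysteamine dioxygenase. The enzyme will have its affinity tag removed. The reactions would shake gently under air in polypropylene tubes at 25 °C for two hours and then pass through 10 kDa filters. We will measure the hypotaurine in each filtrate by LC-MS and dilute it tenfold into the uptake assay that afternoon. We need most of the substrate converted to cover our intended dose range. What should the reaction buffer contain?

Cysteamine dioxygenase is usually assayed with millimolar substrate and comparatively little enzyme, so the first concern is whether your micromolar reactions will finish. Well below Km, conversion is roughly first order, with a rate set by the enzyme concentration. Reaching 90% in two hours requires a kcat/Km of 2.3/(7,200 s × 0.000040 M), or about 8 M⁻¹ s⁻¹. Even this rather inefficient enzyme should clear that comfortably.

Oxygen is sufficient, since air-saturated buffer holds about 250 µM and you need at most 60 µM. Deuteration should matter little because the reaction occurs at sulfur and breaks no carbon-deuterium bond. With so much protein, a metal-binding tag could have encouraged side reactions, but yours will be removed. Bound product could stay behind on the filter, but binding should be weak, and you are measuring each filtrate anyway.

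Would it need ascorbate, a thiol reductant or extra iron? Both oxygen atoms enter the product, so no external electrons are required. Your enzyme starts ferrous and needs at most 60/40 = 1.5 turnovers on average, leaving little need for reactivation. Free iron, especially with a reductant under air, could instead generate oxidants that consume cysteamine or turn hypotaurine into taurine. Some oxidation to cystamine remains possible without additives, but fresh substrate and abundant enzyme should favor hypotaurine.

Finally, this buffer becomes part of a transport experiment. Every small solute will reach the vesicles at a tenth of its original concentration, so redox additives could damage the membranes, and storage glycerol could shift the osmotic balance.

I would use 20 mM HEPES and 150 mM NaCl at pH 7.4, assuming your external uptake medium is a conventional sodium saline, with no added iron, reductant or chelator. Exchange the enzyme into it just before use so that storage additives do not carry through. I expect most of the substrate to be converted at all five doses and am fairly confident of that, with your LC-MS values supplying the exact doses.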